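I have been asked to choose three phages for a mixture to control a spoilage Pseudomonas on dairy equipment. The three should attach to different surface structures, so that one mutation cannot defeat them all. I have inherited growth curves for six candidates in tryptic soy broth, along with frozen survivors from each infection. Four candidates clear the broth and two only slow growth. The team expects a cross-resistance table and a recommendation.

A hasty table could assign the two weak phages their own receptor groups for no good reason. Their survivors may be unmutated cells that displayed little receptor in this broth. Those would remain sensitive to the other phages and falsely suggest independent targets.

I first need conditions in which each phage clears the parent. I will compare broth with minimal medium, starting at 10⁵ CFU/mL with and without one phage per cell. After 24 hours, I will divide infected curve area by control area, looking for a low ratio and visible clearing. The four strong phages can stay in broth.

For the others, I will preculture, reselect, streak three times and retest in whichever medium works. Sequencing, adsorption and complementation will then establish the receptors. Each table entry needs a medium in which that phage clears the parent alongside.

Reports on changing media are mixed, so my curves must show whether it helps here. I should also check killing under dairy conditions before recommending anything.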